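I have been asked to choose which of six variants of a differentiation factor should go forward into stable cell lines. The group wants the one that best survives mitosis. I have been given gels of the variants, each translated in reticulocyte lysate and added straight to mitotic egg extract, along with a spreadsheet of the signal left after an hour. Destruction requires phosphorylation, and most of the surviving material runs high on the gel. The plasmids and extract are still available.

I cannot rank these endpoints yet. A variant might survive because lysate kinases gave it a head start toward a protected, hyperphosphorylated form. I will translate each again, reserve half, and give the rest 30 minutes at 37°C with alkaline phosphatase beads. Both halves go through desalting spin columns, leaving the beads behind, and then into the same extract. I will compare total signal remaining across all bands. Wherever treatment deepens the loss, I will rank using the treated value. This effect is known from only one factor, and protection in cells is unproven, so the ranking stays provisional.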